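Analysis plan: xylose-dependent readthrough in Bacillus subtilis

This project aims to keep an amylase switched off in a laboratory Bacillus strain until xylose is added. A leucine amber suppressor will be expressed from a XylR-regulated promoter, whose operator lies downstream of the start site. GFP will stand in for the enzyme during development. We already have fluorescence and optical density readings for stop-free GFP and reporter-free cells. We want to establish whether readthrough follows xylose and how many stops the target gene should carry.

Our first priority is a correct tRNA 5′ end. Direct fusion would put transcribed operator ahead of the suppressor, which can eliminate its function despite the presence of RNase P. We could then mistake dark cultures for tight repression.

1. We will preserve the operator's position and place a hammerhead ribozyme after it, since hammerheads can self-cleave despite upstream extensions.
2. We will fuse the mature tRNA so that its first nucleotide immediately follows the cleavage site. The ribozyme's 5′ arm will complement the first several tRNA bases. A processable 3′ trailer and a terminator will follow the tRNA. Sequencing must confirm that the junction has no spacer or scar.
3. We will measure a single-amber reporter with the active ribozyme, a catalytically dead version and the direct fusion, each with and without xylose. A constitutive suppressor will establish that the reporter works. All signals will be expressed as fluorescence per optical density.
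4. We will attribute rescue to cleavage if the active ribozyme restores induced output while the other two designs stay low. Stop counts will be evaluated only after inducible suppression works.
5. Because regulating the tRNA alone can give a weak switch, we will also put the reporter under XylR and replace increasing numbers of its leucine codons with amber stops.
6. We will calculate leak reduction as the uninduced stop-free signal divided by the uninduced variant signal, and retention as the induced variant signal divided by the induced stop-free signal. We will select the fewest stops that meet our leak requirement. Variants indistinguishable from reporter-free cells when uninduced will need a more sensitive assay.

The design rests on limited evidence from E. coli, so step 3 will determine whether it transfers to Bacillus. The reason host processing can be inadequate is unknown. A native tRNA leader is untested, and we will not treat it as an equivalent solution.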